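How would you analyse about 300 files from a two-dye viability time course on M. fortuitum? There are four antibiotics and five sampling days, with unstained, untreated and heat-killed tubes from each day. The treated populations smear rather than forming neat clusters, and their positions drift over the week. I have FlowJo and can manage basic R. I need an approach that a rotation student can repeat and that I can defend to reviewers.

I'd use one scripted R pipeline, with gates calculated from each day's controls by a fixed rule, and keep FlowJo for visual checks. Smears have no natural boundary, so hand gating and clustering are both hard to defend.

1. Make a sample sheet listing file, day, drug, dose, biological replicate and control type. This should be the only thing the student edits.
2. Read the files with flowCore and check signal against time for clogs. Set exclusion rules in advance, such as fewer than 5,000 cell events, but keep sparse samples in the count analysis because they may reflect killing.
3. Compensate if you have single stains, then apply one logicle transformation throughout. Keep the scatter gate generous, since antibiotics change cell size and shape.
4. Set daily thresholds. For a dead-cell dye, start midway between the transformed untreated and heat-killed medians. Do the same for the second dye if it separates those controls, or otherwise use the unstained 99.5th percentile.
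5. Plot control medians by day. If all controls move together, the drift is probably technical and daily gates should absorb it. Movement confined to treated cells is probably biology, so avoid aligning those distributions. If the untreated culture deteriorates, use a fixed offset from that day's heat-killed median throughout.
6. Export all four quadrant fractions, each dye's median and, if available, cells per ml. Label quadrants by staining, since intermediate cells aren't necessarily dead.
7. Choose one primary outcome and model its logit-transformed fraction against drug, day and their interaction, with culture as a random effect if sampled repeatedly. Your n is independent cultures, not events.

For reviewers, show representative gates and demonstrate that conclusions survive shifting thresholds by about 10% of the control separation. If they don't, report distribution distances from the same-day untreated control, such as earth mover's distance. Include any matching CFU data, lock package versions with renv and have the script print every gated plot to one PDF.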